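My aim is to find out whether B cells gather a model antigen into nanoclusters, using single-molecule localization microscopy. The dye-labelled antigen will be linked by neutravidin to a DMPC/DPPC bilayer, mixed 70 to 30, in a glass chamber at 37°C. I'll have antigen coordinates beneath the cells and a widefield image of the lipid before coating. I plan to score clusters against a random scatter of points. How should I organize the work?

A quick analysis would credit the cells with every cluster, including any that the surface already carried. On a wafer, your mixture looks uniform while bare but shows features under 300 nm across after neutravidin is added. This comes from limited imaging and isn't established on glass, so you need to examine your own coated surface. A widefield image of bare lipid cannot justify a random baseline.

1. Prepare your composition, its neighbours and a DMPC reference on the same glass. Give each the same anchor content, such as 2 mol% DSPE-PEG2000-biotin, and check by fluorescence that protein loading is similar.

2. Give priority to atomic force microscopy at 37°C. Scan 3 µm × 3 µm fields of bare bilayer, incubate with 1 µg of neutravidin in 300 µL PBS for 1 hour in the fluid cell, and scan again. Also map antigen on finished surfaces without cells, using your usual localization procedure.

3. If features appear, leave them unnamed for now. Protein binding might induce gel domains, or the protein itself might cluster. Try warming the sample and scanning coated DMPC. Features that vanish on warming and return on cooling point towards gel, whereas similar ones on DMPC point towards protein clusters.

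4. Photobleach labelled protein on replicates of each composition at 37°C. Plot diffusion coefficient and mobile fraction against DMPC content. Expect both to match the reference at 80–100%, with full recovery but roughly 15% slower diffusion at 70%. A completely refilled spot therefore cannot validate your baseline either.

5. If either value is low beyond replicate scatter, report it or move well inside the matching range. Moving gives freely mobile ligand, but isn't known to eliminate the features, so scan the replacement too.

Use a random baseline only if the finished, cell-free surface supports it. Otherwise, attribute to the B cells only the clustering that exceeds what that surface already shows.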